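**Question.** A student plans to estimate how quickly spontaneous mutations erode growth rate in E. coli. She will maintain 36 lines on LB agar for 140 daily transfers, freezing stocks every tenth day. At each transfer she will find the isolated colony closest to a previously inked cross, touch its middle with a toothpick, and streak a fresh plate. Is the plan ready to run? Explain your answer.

**Model answer.** Although the colony is chosen by chance, the same portion is always collected. Whenever the portion left behind has a distinctive composition, the portion kept gives a distorted account. Assays of the lipid sulfatide show this: its fluorescent breakdown products mostly leave the cells, so discarding the medium understates turnover.

Here the neglected portion is the growing rim. Lines propagated from the middle grow more slowly, and withstand stress better, than lines from the rim, probably because starvation favours survivors over fast growers. She would overestimate the damage done by mutation.

The plan is therefore not ready, because the toothpick's position is itself a selection, applied 140 times. She should keep the cross, but remove the whole 24-hour colony without touching its neighbours and vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain. She should then streak that suspension promptly, at a dilution shown in a pilot to give isolated colonies.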